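Whenever a method cannot see the boundaries within a group, it reports one thing where there are several.

A clone of environmental DNA may carry two unrelated fragments, separated by identical copies of the carrier DNA. Short-read assembly collapses those copies, so the fragments pass for one insert until longer reads resolve them.

In neuroscience, grouping neurons' responses tends to undercount the variables they encode, probably partly because related groups merge. That merging is statistical, but it too leaves a total that is short and needs an independent check.

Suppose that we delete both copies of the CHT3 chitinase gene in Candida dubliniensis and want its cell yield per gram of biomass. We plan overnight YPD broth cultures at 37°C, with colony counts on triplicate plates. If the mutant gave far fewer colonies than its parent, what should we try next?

A colony, like a clone, is presumed to begin with one unit, so joined founders would be undercounted. I would suspect attached daughters before concluding that the mutant makes fewer viable cells. Count cell bodies per particle under the microscope.

If you find chains, borrow from Candida albicans. Its cht3Δ/Δ mutant clusters in YPD broth at 30°C and 37°C, but not noticeably on nutrient-poor Winge agar at 30°C. Grow mutant and parent on that agar for 24 hours, restreak for 14 hours, and harvest directly into PBS. Transfer between species is untested, so look again, and count cell bodies instead if chains persist.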